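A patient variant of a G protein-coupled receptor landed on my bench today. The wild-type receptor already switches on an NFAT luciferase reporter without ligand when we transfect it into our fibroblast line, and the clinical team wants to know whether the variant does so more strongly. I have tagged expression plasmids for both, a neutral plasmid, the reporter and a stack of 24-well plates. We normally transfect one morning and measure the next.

The harvest time is my biggest decision. Wild type is already active, so a day of overexpression could take both receptors to the limit of the response. The weaker one would catch up, and even a threefold difference could vanish. I am tempted to allow a day for trafficking and downstream signaling, but indirect signaling is not reason enough to wait.

I will use 100 ng each of receptor and reporter plasmid per well and lyse about 9 hours after adding the mix. With spare cells, I will also run a 24-hour series, doubling receptor plasmid from about 6 ng until the signal levels off, with reporter fixed and neutral plasmid balancing total DNA.

For each condition separately, I will divide signal by the matching neutral control, then divide variant induction by wild-type induction. I will trust conditions where both clearly exceed background and are still rising, and blot matching wells for equal expression.

Nine hours rests on limited evidence. If signals barely clear background, I will go somewhat later, and if they have already flattened together, earlier.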